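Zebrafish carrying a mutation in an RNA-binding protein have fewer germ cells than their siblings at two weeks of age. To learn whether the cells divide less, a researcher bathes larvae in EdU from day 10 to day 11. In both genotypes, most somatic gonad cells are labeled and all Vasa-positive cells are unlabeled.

Calling both germlines quiescent would confuse labeling with division. Labeling requires both DNA replication and analog incorporation. Somatic signal establishes these only for soma, so multiplying germ cells can remain blank.

We therefore need an endogenous marker, phospho-histone H3. Metaphase and anaphase figures alone miss prophase, so amplify with tyramide and accept nucleus-wide staining, which can mark about half of wild-type germ cells on day 10. Normalizing per gonad gives a relative index: 100 × positive germ cells / all germ cells.

Findings vary between laboratories, so check whether your unlabeled population grows.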